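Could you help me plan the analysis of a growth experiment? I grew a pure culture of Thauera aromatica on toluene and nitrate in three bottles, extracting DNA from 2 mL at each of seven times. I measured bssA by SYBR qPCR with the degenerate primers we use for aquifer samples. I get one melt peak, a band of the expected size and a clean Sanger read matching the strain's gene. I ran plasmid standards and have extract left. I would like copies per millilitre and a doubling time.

You can use the ordinary standard curve analysis. Primers like these cause trouble in aquifer DNA, where they may amplify many unrelated genes that add fluorescence while hiding behind a good band and Sanger read. Those counts need deep sequencing and comparison with uncontaminated samples. Your DNA comes from a single strain, so that diverse pool of templates is absent, and your existing checks are adequate evidence of specificity.

Start by fitting Cq against log10 copies for the standards. Calculate efficiency as 10^(−1/slope) − 1. About 90 to 110% is the customary aim, although degenerate primers may run lower. Use only samples within the linear range, and confirm that the blanks are negative or well below your lowest standard.

Next, run a tenfold dilution of an early and a late extract. At full efficiency, Cq should rise by about 3.3 cycles. A clearly smaller shift suggests inhibition, in which case you should work with diluted extracts.

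Convert each result using copies per reaction = 10^((Cq − intercept)/slope). Multiply by any dilution factor and by elution volume divided by template volume, then divide by the 2 mL harvested. That gives copies per millilitre. Average the technical replicates, but keep the bottles separate.

For each bottle, plot the natural logarithm of copies per millilitre against time. Fit a line through the exponential portion, leaving out the lag and plateau. Its slope is the specific growth rate, and doubling time is ln(2) divided by that slope. If only two points fall in that portion, repeat with closer sampling.

Finally, report the mean and standard deviation of the three doubling times. Label the abundances as gene copies, since growing cells can hold more than one copy of a chromosomal region and extraction recovers only part of the DNA.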